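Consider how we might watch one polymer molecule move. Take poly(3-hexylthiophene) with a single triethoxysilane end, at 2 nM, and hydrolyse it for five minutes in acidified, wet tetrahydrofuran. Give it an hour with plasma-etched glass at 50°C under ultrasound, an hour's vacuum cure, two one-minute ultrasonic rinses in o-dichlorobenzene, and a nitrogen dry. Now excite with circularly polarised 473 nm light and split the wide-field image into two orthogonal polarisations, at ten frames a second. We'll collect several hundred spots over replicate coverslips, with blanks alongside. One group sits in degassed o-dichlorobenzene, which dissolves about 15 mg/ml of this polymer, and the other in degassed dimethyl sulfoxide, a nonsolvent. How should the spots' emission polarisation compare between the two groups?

Your signal depends on how much the emitting dipoles reorient within a 100 ms frame. A solvated, end-tethered chain rearranges in roughly microseconds or less, averaging its polarisation away. A collapsed chain resting on glass holds its orientation and funnels excitation to a few emitting segments.

Chains stuck along their backbones could look polarised in either solvent, but they would have to dominate to erase the contrast. This polymer has little affinity for hydrophilic, plasma-treated glass, and two ultrasonic rinses in such a good solvent should remove most untethered material. Self-condensation of the silane ends is unlikely at 2 nM. Sonicating o-dichlorobenzene can also generate fluorescent residues, but the exposure is brief, and identically treated blanks would reveal them.

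You should therefore see a narrow distribution of (I₁ − I₂)/(I₁ + I₂) around zero in o-dichlorobenzene, perhaps with a few stuck outliers. In dimethyl sulfoxide, expect a much broader distribution, with individual spots holding positive or negative values over many frames. After balancing the channels, both groups should average near zero, because collapsed chains point in random directions, so compare the widths or absolute values. Do that at similar photon counts, since collapsed chains tend to be dimmer.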